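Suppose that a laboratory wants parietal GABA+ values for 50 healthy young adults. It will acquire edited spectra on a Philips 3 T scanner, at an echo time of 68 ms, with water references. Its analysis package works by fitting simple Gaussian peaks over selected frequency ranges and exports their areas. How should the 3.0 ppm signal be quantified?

Describing a mixed signal with one component calls for thought, because a template meant for one contributor may be deformed to account for the rest. This is probably why a pure GABA template, fitted without macromolecules or a baseline, widens until it also covers a feature at 3.2 ppm.

Here, however, no pure GABA shape is being imposed. A simple Gaussian describes the combined peak of GABA and macromolecules, which is exactly the quantity wanted. At this field and echo time, in such participants, it performs comparably to basis fitting with an explicit macromolecule component. Fit the 3.0 ppm peak in the standard way, apply routine quality control, reference its area to water, and report it as GABA+.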